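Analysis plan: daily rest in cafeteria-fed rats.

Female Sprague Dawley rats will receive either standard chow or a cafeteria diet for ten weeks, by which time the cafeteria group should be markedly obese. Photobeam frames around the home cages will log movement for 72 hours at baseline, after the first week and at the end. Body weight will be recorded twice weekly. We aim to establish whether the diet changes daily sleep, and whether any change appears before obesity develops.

Sleep will be measured by EEG/EMG at all three time points. In diet-induced obese mice, treating beam silence as sleep can conceal a real increase, whether the threshold is 20, 30, 40 or 50 seconds. That evidence is limited to male C57BL/6J mice, so we will check the proxy in our rats.

1. The primary outcome will be EEG sleep minutes per rat in each lighting phase. Growth curves will be checked to confirm that instrumented rats gain weight normally.
2. Photobeam totals, by phase and two-hour block, will be presented solely as locomotor activity.
3. Sleep and activity will each be regressed on current weight and percentage weight change, because a new diet may shift sleep without shifting movement to match.
4. From simultaneous recordings, we will calculate each rat's bias as inactivity-scored sleep minus EEG sleep, separately by phase. Mean cafeteria bias minus mean chow bias gives the error in the diet comparison. Future use of the proxy requires this to be small against the expected effect, with any adjusted threshold confirmed in different rats.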